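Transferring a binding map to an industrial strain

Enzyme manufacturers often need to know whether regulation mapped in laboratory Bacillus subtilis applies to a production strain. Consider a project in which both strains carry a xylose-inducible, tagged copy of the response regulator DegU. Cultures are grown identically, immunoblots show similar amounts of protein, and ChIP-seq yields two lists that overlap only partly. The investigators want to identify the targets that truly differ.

An ordinary immunoblot counts regulator molecules without revealing how many are phosphorylated. That proportion can vary about fivefold between strains, and shared sites can vanish from either list. Some regulators stop binding when unphosphorylated, whereas others exchange strong promoter binding for numerous peaks elsewhere. Peak number is consequently no measure of activity.

The remedy is to examine every strain at two induction levels alongside measured phosphorylation. Choose a low dose giving clean peaks and a high dose about four times greater, and confirm that protein increases. Both are needed because induction that rescues one strain's signal may raise the other's background.

For each combination, resolve cold, unboiled extract on a Phos-tag gel, since heat destroys phospho-aspartate. Include a heated or non-phosphorylatable control, and calculate:

Phosphorylated fraction = shifted signal / (shifted signal + unshifted signal)

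Fraction times abundance indicates roughly which strain needs more induction, but should not be used to normalize reads.

Perform replicated ChIP-seq in parallel with untagged and uninduced controls. Apply uniform criteria, for example enrichment above four and an irreproducible discovery rate below 0.05. A shared site passes in each strain at either dose, although results for each dose should also be shown.

Next, compare enrichment at individual sites, dividing promoters from other locations and relaxing the enrichment threshold to inspect apparent absences. Widespread weak peaks that rise with induction, particularly on identical DNA, point to a global activity difference. Opposite movements in the two groups may also reflect phosphorylation. Continued poor signal warrants considering another dose.

Induction may not close the gap. Before declaring specificity, map binding in a kinase-deficient mutant of the more phosphorylated strain, then examine unexplained sites for absent genes or changed promoters. Consult mutant transcriptomes to establish which targets are regulated.

The evidence for this design is limited and correlational, with mixed results among laboratories. Readers should use the kinase mutant to verify its relevance to their own regulator.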